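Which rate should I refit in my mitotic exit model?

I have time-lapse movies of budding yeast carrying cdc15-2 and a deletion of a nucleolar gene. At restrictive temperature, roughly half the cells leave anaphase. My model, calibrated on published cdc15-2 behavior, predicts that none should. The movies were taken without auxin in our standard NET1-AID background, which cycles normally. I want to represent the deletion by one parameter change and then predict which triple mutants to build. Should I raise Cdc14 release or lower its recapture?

Hold off on both until you know how much exit the deletion causes. Your calibration assumes normal amounts of Net1, the inhibitor of Cdc14. Degron tagging alone can cut abundance by up to about tenfold, with no auxin or TIR1. A loss tolerated in cycling cells could let cdc15-2 cells escape. Your fitted rate would absorb that effect and pass it into every triple-mutant prediction.

Film cdc15-2 NET1-AID and the untagged double mutant first, then fill in wild type, both singles and the double for both NET1 alleles. Quantify Net1 at matched stages with an antibody against Net1 itself, which detects both versions.

For each allele, compute this across independent cultures:

Deletion effect = fraction exiting in the double mutant − fraction exiting in cdc15-2.

Fit to those differences, entering the measured Net1 level separately for each background. If exit needs both tag and deletion, the model must reproduce that dependence. Should Net1 prove low, check that restoring its level reverses the rescue before modeling the tag purely as dosage. If levels and phenotypes match, you can leave the tag out.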